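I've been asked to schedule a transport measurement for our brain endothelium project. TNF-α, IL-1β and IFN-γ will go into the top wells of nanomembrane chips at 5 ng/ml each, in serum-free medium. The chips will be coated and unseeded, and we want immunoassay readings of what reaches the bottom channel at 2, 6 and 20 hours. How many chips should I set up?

Nanogram doses lasting overnight make me pause. A long, strong treatment can destroy the living layer under study, and its absence then passes for a change in function. With serum-free EECM-BMEC-like monolayers, this mixture disrupts most barriers at just 25 pg/ml each and removes cells at 50 to 100. Passage through the resulting holes would exaggerate transport across endothelium.

But that requires cells to injure, and these chips have none. I'm measuring what gets through a coated membrane, so 5 ng/ml can stay, and it should make detection easier.

Emptying the bottom channel would disturb later readings, so each time point gets its own chips. Four per time makes twelve. I'll dose the 20-hour set in the afternoon and the others next morning, save some input medium, and dilute the samples into the range of the standard curves.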